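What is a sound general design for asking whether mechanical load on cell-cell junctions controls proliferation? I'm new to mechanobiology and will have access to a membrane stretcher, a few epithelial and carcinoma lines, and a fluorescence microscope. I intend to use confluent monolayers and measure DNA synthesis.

**Best answer:** Most people begin by comparing stretched monolayers with unstretched ones. That measures everything stretch does at once, and can miss the junctions' part. Confluent A431 cells on collagen show no clear response to sustained stretch, but with focal adhesion kinase (FAK) inhibited, stretch reduces their proliferation through adherens junctions. The likely explanation is that stretch also switches on growth-promoting FAK.

Reports from different labs are mixed, so treat masking as something to test in whichever line you pick. Run one stretched and unstretched pair with vehicle and another with inhibitor. For A431, give 10 µM PF-573228 two hours early and maintain it through eight hours of 20% uniaxial stretch, adding 10 µM EdU at hour six. Make sure that it suppresses the stretch-induced gain in FAK phospho-Tyr925.

Express each stretched EdU fraction relative to its own unstretched control. Matching ratios despite blockade mean that the drug uncovered nothing. A lower ratio with drug points to masking, which you should confirm with an independent FAK block. Before ruling junctions in or out, repeat the inhibited pair with α-catenin and control knockdowns.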